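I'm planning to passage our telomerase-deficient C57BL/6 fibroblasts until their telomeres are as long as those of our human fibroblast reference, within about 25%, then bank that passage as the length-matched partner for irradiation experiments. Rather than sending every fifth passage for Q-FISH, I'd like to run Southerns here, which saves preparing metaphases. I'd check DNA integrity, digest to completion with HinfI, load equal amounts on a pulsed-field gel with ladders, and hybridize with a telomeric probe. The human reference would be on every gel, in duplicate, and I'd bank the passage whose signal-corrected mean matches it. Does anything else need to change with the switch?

Q-FISH reports signal from telomeric repeats, whereas a Southern measures the whole terminal restriction fragment, including the DNA between the last HinfI site and the repeat tract. In human cells, that subtelomeric and variant-repeat segment can add a few kilobases. Mouse chromosome ends have different adjoining sequences, so there is no reason to expect the same addition. Equal fragment lengths therefore need not mean equal telomeres.

The difference matters little while the mouse telomeres are tens of kilobases long, but it matters at your endpoint. For illustration, an 8 kb human fragment with 3 kb of adjoining DNA holds 5 kb of repeats, while an 8 kb mouse fragment with 1 kb holds 7 kb. The gel would show a perfect match despite a 40% difference. The actual offsets in your lines are unknown, and they could consume the whole 25% tolerance.

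Your integrity check and complete digestion address degradation and spuriously long partial products, while pulsed-field separation and ladders handle sizing. Signal correction compensates for longer tracts binding more probe, but does not remove the adjoining DNA. Duplicate human lanes control gel variation while reproducing the same offset each time.

Use Southerns to follow the shortening, but let Q-FISH decide the final bank. Freeze vials as the mouse cells approach the human range, and send one candidate passage with the human reference for Q-FISH in the same batch. If they agree within 25%, bank it. If the mouse telomeres are longer, continue passaging, and if shorter, return to an earlier vial, using the measured difference to reset your Southern target.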